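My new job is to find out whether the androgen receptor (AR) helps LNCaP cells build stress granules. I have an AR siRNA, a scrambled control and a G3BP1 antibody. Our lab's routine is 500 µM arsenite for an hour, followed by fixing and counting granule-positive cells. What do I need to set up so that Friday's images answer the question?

First I must change the stress, because the delay caused by AR siRNA disappears above about 100 µM arsenite. I'll give both groups enzalutamide for 24 hours, starting at 10 µM, then add 20 µM arsenite. Together these induce granules, although neither does alone, which I'll verify with vehicle and single treatments. Knockdown cells lag at 30 and 60 minutes and catch up by 75, so I'll fix wells at all three times. That delay rests on one siRNA, so I'm ordering an independent one before I credit AR.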